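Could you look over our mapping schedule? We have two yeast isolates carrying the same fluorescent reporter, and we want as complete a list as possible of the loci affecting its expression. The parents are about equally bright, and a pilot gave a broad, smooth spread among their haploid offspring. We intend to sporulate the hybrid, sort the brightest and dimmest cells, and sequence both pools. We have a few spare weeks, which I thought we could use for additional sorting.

Similar parents with widely varying offspring probably each carry both raising and lowering alleles. Where these are neighbors, one meiosis rarely separates them, so sorting sees only their small net effect. Spend your spare weeks on recombination.

Sporulate the hybrid, then isolate spores, mate them randomly in bulk, and sporulate again. Repeat that cycle to reach three meioses, keeping populations large and unselected. Collect over a million haploids of one mating type and sort about 100,000 from each 5% tail of size-corrected fluorescence. If time remains, re-sort each pool in its own direction twice, after about 20 hours of regrowth each time. Sacrifice these repeats before a meiosis, because they mostly strengthen signals already exposed.

Sequence both pools, plus controls from before and after a fluorescence-blind sort. Compute G = 2Σ O ln(O/E) from each variant's observed and expected allele-by-pool counts, sign it by the frequency difference, and smooth over 40 kb. Set your threshold so that control peaks are rare relative to experimental ones.

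Results elsewhere are mixed, so check the gain against an identically sorted one-meiosis population.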